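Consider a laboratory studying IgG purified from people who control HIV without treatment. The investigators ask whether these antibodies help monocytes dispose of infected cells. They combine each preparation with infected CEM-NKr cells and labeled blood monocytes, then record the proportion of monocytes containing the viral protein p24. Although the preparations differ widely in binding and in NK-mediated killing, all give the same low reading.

Uniformly low readings can arise when the target itself prevents ingestion. An NK cell need only touch its target, but a monocyte must enclose it, and CEM-NKr cells are probably too large. Differences between antibodies then disappear into background.

The default target is therefore the smaller primary CD4+ T cell. Negatively selected cells receive 48 hours of phytohemagglutinin activation and are used three to four days after infection, when 10–40% p24 positivity among viable cells suffices.

Targets, at 30,000 per well, are coated for 30 minutes at 37°C. The starting range is 0.05–1 µg/mL, although polyclonal IgG needs its own titration. Three hours with 90,000 labeled monocytes are followed by washing, surface CD3 staining, fixation, permeabilization and p24 staining. An antibody-free sample sets the gate. Specific phagocytosis is the p24-positive percentage of monocytes less that obtained with irrelevant IgG, and positive cells should lack surface CD3.

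Because laboratories disagree about the line's performance, investigators should compare both targets directly before accepting a negative result.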